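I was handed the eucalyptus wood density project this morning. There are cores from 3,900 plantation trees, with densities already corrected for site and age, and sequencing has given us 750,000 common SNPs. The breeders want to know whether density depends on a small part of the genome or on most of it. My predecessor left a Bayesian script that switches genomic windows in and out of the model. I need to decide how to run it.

Each core reflects the tree's causal alleles plus environmental noise, and most SNPs merely tag their neighbours. Sequencing added tags without adding causal regions or trees. With nearly 200 markers per tree, a common-variance fit could switch on practically every window, and I would tell the breeders "most of it" regardless of the truth.

Could I give each window its own variance? No, because shrinking that variance silences a window as well as excluding it does. The active proportion, P, would sit wherever I started it.

So I'll define 1 Mb windows, take about 50,000 evenly spread SNPs and learn P with one variance, starting at both 0.04 and 0.4. Within active windows containing m SNPs, I'll set marker inclusion to min(1, 10/m). Then I'll lock P at its posterior mean, bring back every SNP, change to min(1, 2/m) and recalculate the variance prior.

These settings rest on cattle simulations, and my genome is much smaller. I'll first simulate known proportions on these trees. If I can't recover them, I'll thin harder or give the breeders results under several assumed values.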